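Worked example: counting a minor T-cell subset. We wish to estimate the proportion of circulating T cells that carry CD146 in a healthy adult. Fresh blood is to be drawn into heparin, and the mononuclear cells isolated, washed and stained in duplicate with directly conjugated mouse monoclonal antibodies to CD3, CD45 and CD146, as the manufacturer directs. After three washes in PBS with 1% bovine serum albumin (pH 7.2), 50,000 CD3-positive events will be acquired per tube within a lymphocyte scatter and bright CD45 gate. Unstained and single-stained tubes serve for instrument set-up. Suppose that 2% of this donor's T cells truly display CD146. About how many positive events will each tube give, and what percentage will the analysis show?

Let's put the arithmetic up first. We collect 50,000 T cells, and 2% of that is 1,000. Counting noise is about the square root of 1,000, or roughly 31 events, which corresponds to 0.06 percentage points.

Now we ask what could add false positives. Antibody can stick nonspecifically, especially to dead cells, and we have no viability dye. To turn 2% into 3%, we would need 500 extra events inside our final gate. But this is fresh blood from a healthy adult, so few lymphocytes will be dead. Density separation removes many of those, and others fall outside the scatter gate. Monocytes, the main source of Fc-mediated binding here, are largely excluded by scatter and CD3, and three washes with albumin reduce loosely bound antibody. As a rough estimate, we might have a few tens to a hundred false events, adding up to 0.2 percentage points. That nudges our estimate without changing its meaning.

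Could endothelial cells contribute, since they carry plenty of CD146? They lack CD3 and bright CD45, so they would have to travel attached to T cells. With roughly tens per millilitre at most, against about 20,000 CD146-positive T cells, there are far too few to matter.

We could also lose some dim positives below the threshold. With a suitable conjugate and compensation from our single stains, though, this subset is ordinarily resolvable, and the other 98% of T cells give us an internal negative population for placing the gate.

So we expect about 1,000 positive events per tube, and the analysis should show about 2% of T cells. Counting alone would put roughly 95% of tubes between 940 and 1,060 events, or 1.9% to 2.1%, with staining and gating adding a little more spread.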